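Established strains carry incidental defects that are easily attributed to an experiment. Common laboratory yeast, for example, has a damaged regulator that raises its free heme. A sensor baseline taken from it makes healthy strains look depleted. The error comes from accepting a familiar strain as normal for an unexamined trait.

**Worked case**

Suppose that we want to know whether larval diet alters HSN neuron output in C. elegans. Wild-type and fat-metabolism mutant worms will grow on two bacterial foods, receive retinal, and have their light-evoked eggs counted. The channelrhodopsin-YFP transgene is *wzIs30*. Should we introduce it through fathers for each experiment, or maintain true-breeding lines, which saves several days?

True-breeding lines occupy the position of the laboratory yeast, being convenient and presumed normal. In fact, homozygous *wzIs30* impairs HSN development in some animals, for reasons not understood. Controls offset this only when all groups are equally prone to it. The mutant may not be, and diet's influence is unknown, so malformed neurons could be reported as a nutritional reduction in signaling.

Recalibrating, as one would in yeast, cannot separate these explanations, so choose the cross. For each genotype, mate transgene-homozygous males to otherwise identical hermaphrodites lacking it. Raise the offspring on each food and pick YFP-positive late L4 hermaphrodites, which must be heterozygous. Inspect HSN morphology in every combination of genotype and diet.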